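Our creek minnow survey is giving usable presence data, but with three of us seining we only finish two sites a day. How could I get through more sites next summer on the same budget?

I'd cut the effort at each site to what presence data need, and group sites to reduce driving. Three or four a day is a reasonable target if they are close together. First, time a couple of normal days, split into travel, setup, hauling and fish handling, so you know where the hours go.

- Use this year's records to set the number of hauls. If you kept hauls separate, see how quickly the species list levels off. If six hauls find nearly everything that ten do, fix the effort at six, spread across pools, runs and riffle margins.
- Stop counting and measuring everything. Record each species per haul, photograph a representative in a clear viewing box, and release the rest. Preserve a few difficult minnows for identification later, if your permit allows.
- Keep all three people busy. Two can seine while the third identifies and records the previous catch from an aerated bucket.
- Try snorkeling where underwater visibility exceeds about 1 m and you can identify your minnows by sight. It takes one or two observers and about 50 minutes per 100 m, with no fish handling, and often detects open-water chubs and dace more reliably than a small seine. The gain varies by species, so snorkel and then seine a few reaches to compare lists and times. Keep the net for lookalikes and bottom dwellers.
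- Plan routes around road crossings, arrange landowner permission in spring, and start each reach far enough from the bridge to avoid its scour pool.
- Trim habitat measurements to those you will analyze, and get catchment area and land use from maps.

If you only care about one or two species, stopping once you have caught them saves even more. Set a maximum number of hauls and record which haul produced each first detection.

Where driving takes most of the day, longer days or camping near a cluster of sites will help more than faster seining. If you can find one volunteer and a second net, two pairs could nearly double your coverage, provided each has someone reliable at identification. Environmental DNA is quick to collect, but lab fees usually rule it out on a fixed budget.

Run the full protocol at about one site in five, noting where the short version would have stopped. That shows what you are missing and keeps the two summers comparable.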